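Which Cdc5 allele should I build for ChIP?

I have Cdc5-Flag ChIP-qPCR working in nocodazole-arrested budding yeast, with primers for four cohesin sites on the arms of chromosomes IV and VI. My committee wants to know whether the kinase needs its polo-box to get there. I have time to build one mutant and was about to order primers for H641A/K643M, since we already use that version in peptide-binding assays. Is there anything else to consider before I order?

Build W517F/V518A/L530A, which disrupts the peptide-binding cleft and removes nearly all recruitment to cohesin. H641A/K643M changes only the phosphate-contacting pincer. Although it cripples peptide binding in vitro, expect it to keep roughly 50–70% of the ChIP signal in cells. You would conclude that docking is partly dispensable, when recruitment depends on it almost entirely. Adding the cleft substitution W517F to your planned mutant also works. W517F/V518A/L530A cannot support growth, so keep a repressible wild-type copy, shut it off in G1 before the mitotic arrest, and check that mutant protein levels match wild type.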